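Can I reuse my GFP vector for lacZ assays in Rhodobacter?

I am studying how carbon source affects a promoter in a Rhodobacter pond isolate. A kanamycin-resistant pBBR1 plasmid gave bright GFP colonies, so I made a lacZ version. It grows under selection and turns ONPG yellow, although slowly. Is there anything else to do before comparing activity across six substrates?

Confirm that the lacZ plasmid itself is maintained. A minority of cells can supply the yellow color, and bright GFP colonies tell you about a different construct.

Rhodopseudomonas palustris CGA009 illustrates the risk. Kanamycin holds pBBR1 with a red reporter well there, but lacZ cargo or an RSF1010 origin can drop it below one plasmid per chromosome. Gentamicin is the default for that strain. Whether it is better in yours is unknown, so compare them.

Find an inhibitory dose of each drug for your plasmid-free isolate. Record how long arrest takes, then transfer cells to nonselective agar and give survivors ten days to appear. Prefer the drug that acts sooner and permits no recovery.

Next, grow your exact lacZ construct with each marker and isolate total DNA in mid-exponential phase. Using qPCR standards with 90–110% efficiency, divide marker copies by those of a single-copy chromosomal gene. A result under one calls for another marker before more antibiotic. Check across your substrates too, since changing plasmid dosage can resemble regulation. If kanamycin passes, keep it.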